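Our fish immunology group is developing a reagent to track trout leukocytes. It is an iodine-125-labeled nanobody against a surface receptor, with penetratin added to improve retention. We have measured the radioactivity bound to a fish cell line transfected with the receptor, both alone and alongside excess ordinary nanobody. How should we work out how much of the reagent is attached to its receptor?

Your counts arise from both receptor binding and peptide-assisted sticking to cells, and ordinary nanobody may reduce both. The displaced amount could therefore exceed true receptor binding, so avoid quoting it as a minimum.

Test receptor-free, empty-vector cells beside your transfectants under identical conditions, giving both lines tracer with and without competitor. Subtract the decline in the empty-vector cells from the decline in the transfectants.

This is an unvalidated estimate based on scant evidence at 37 °C. Your empty-vector pair will show whether any deduction is needed at your culture temperature.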